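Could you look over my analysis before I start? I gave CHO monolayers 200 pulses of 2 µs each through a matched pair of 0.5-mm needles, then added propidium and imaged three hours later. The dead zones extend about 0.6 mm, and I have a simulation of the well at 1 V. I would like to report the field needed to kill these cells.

Most people would multiply the applied voltage by the simulated field per volt at the border, and here that is right. Cathode bubbles can distort the field when lethal pulses last about 100 µs or longer, but yours last 2 µs, so keep your needles. Your three-hour images also precede any overnight shrinkage from detachment and regrowth. Measure from the anode center to the border, perpendicular to the line between needles, and multiply. Experience varies between labs, so confirm that another voltage gives the same threshold.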